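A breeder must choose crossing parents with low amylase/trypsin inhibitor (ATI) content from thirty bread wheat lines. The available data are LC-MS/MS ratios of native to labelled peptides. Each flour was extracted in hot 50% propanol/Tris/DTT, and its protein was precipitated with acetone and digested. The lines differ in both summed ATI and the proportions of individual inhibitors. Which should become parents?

Suppose m milligrams of flour contain an inhibitor at c mg/g, with molecular mass M kDa. They hold cm/M nanomoles. If a fraction r survives preparation as measurable peptide, calibration finds n = rcm/M. The reported content is therefore nM/m = rc. Labelled peptides cancel ion suppression but leave r untouched.

Each line's total is Σrc, with a different r for each inhibitor. Propanol extraction with precipitation tends to lower r for 0.19, 0.53 and WASI relative to ammonium bicarbonate, without raising it for CM types. Lines rich in those three can thus look falsely attractive, and no single multiplier repairs the ranking. Near-complete protein recovery cannot exclude this, because ATIs contribute only a few percent.

To raise r, exploit their salt solubility. Extract 50 mg flour twice for 30 minutes at room temperature with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8. Vacuum-dry the pooled supernatants, redissolve, add standards, reduce, alkylate, dry and digest. Rank the lines by ΣnM/m.

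Evidence across laboratories is mixed, so compare replicate extractions by both routes before choosing parents.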